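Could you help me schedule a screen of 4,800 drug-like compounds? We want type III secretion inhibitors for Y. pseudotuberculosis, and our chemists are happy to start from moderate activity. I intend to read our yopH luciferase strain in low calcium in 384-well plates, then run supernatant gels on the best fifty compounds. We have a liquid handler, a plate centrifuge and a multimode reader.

Put all 4,800 through a secretion assay first. Compounds that remove 30–50% of secretion can leave the yopH signal normal, so they would never make your top fifty. A secreted YopM–β-lactamase fusion picks up inhibition that the reporter overlooks, and your equipment can handle the extra spin and transfer.

1. Grow the fusion strain at 26 °C in low-calcium medium.
2. Give 25 µl cultures either 50 µM compound or DMSO alone, and move them to 37 °C for two hours.
3. Centrifuge for five minutes. Transfer 10 µl of supernatant into 10 µl of 500 µg/ml nitrocefin.
4. Wait 30 minutes and read absorbance at 490 nm. Base the hit threshold on replicate variation, since a fixed quota could squeeze out moderate compounds.
5. Eliminate toxic compounds and inhibitors of β-lactamase itself.
6. Examine several secreted proteins on gels, as the degree of inhibition differs among proteins and assays.

Send the confirmed inhibitors to your chemists whether or not they dim the luciferase strain.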